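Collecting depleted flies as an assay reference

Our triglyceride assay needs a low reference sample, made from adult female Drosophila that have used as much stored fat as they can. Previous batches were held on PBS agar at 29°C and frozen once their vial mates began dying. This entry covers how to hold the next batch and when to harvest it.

1. Use holidic mineral agar, because deaths on PBS can precede depletion.
2. Per litre, autoclave 20 g agar in water. At 60°C, add sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃).
3. Add separately, to limit precipitation, 250 mg each CaCl₂·6H₂O and MgSO₄, 25 mg each FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Verify these recalled amounts.
4. Harvest late, since survival can approach ten days.
5. Compare residual triglyceride with a PBS batch, because supporting evidence is thin.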